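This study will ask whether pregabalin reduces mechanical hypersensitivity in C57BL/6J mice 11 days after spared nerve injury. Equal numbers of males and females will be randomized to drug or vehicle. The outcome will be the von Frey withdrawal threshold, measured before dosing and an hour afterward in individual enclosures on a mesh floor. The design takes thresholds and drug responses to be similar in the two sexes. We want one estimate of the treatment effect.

The primary analysis will combine males and females.

Combining them would need more care if the outcome were time in light in the place escape/avoidance test. In that assay, vehicle-treated males of this strain move progressively toward the light after nerve injury, whereas females can show no detectable increase. An average may then include animals with no measurable avoidance for a drug to reduce. Our outcome is the force at which a paw withdraws. It involves no choice of chamber, so that concern does not apply.

We will analyze the log of the post-dose threshold in a linear model containing treatment, sex and the log of the pre-dose threshold. Each mouse will contribute one outcome, collected by a tester blind to treatment. Figures will show individual animals marked by sex, and the treatment-by-sex interaction will be reported as a routine secondary analysis.

The main result will be the adjusted difference between pregabalin and vehicle across all mice, with its 95% confidence interval.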